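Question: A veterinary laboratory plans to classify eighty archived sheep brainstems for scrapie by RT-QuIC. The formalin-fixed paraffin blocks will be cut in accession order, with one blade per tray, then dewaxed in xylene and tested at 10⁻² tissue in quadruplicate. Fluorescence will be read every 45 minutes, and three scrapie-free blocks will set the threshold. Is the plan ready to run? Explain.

Model answer: The plan seeks a faint signal in concentrated material, with few negatives to show what else appears at that concentration. Occasional false reactions easily escape a small control group, and an amplifying assay can also detect traces passed between specimens on a tool.

Here either could label a healthy sheep as infected. In dewaxed brain at 10⁻² to 10⁻³, spurious signal is a greater risk than inhibition, although some laboratories see none and the difference is unexplained. For sheep this is a suspicion, which must be tested before the plan is ready.

Trim each block's face with a new blade and take the sample with another. Titrate known positives, including weak ones, from 10⁻² to 10⁻⁸ beside dozens of identically processed negative brainstems. Cleanly recut and retest any negative that reacts, because random reactions may fade on repetition whereas carry-over can return.

Then make all calls at the one dilution that best separates the groups. Try 10⁻⁴ tissue first (1:1,000 of a 10% homogenate), but that figure comes from human frontal lobe, so let the sheep titration decide.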